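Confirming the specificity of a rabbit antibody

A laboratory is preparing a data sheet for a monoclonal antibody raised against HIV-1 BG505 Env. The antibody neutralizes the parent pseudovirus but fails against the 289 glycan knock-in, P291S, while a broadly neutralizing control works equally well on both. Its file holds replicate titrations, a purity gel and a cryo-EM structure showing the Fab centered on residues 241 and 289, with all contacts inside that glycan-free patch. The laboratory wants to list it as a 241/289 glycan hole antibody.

The usual reading is correct here. Calculate the remaining activity as 100 × parent IC50 / mutant IC50, and treat a value below 50% as a loss, or use a lower limit when replicates vary nearly twofold. If inhibition of the mutant never reaches half, substitute the highest concentration tested for its IC50 and report the percentage as an upper bound. The unchanged control argues against general resistance. List the antibody as hole-directed and P291S-sensitive, citing the titrations and the structure.

More work is needed when P291S escape is the only evidence of where an antibody binds, as with immune plasma or an unmapped clone. That substitution also blocks antibodies to the adjacent C3/V4 surface. Such samples must be tested on separate 241, 289 and 465 knock-ins together with C3/V4 mutants.

This preparation, however, contains a single antibody whose contacts have been seen directly and lie within the hole. No C3/V4 specificity is present to explain the escape, so the data sheet can be issued without a larger panel.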